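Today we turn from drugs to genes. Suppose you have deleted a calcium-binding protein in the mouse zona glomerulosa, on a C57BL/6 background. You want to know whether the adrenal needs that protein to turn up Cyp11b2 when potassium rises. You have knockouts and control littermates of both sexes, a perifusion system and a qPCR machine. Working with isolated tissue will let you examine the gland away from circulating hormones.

The customary move is to take the males and avoid the estrous cycle, but that can remove the very response you came to study. After 90 minutes at 5 mM potassium, expect male fragments to sit at baseline. Your controls are flat, your knockouts are flat, and you wrongly conclude that you have shown the gene to be dispensable.

So use the females, whose fragments roughly double the transcript. Yes, living males raise aldosterone on a high-potassium diet. Perhaps they rely on signals missing from the chamber, but we don't know. And don't pool the sexes, because you could lose about half your effect.

Begin with about six eight-week-old females per group. Give them a diet below 0.02% potassium overnight. We presume that lowers baseline expression, though its contribution is untested. Trim the fat, quarter each adrenal, and keep the two glands separate. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min. Allow 30 minutes at 3 mM potassium, then 60 minutes with vehicle. Give an extra group of control tissue 10 nM tacrolimus instead, which should abolish induction. Keep those treatments running while one gland from each mouse goes to 5 mM for 90 minutes and its partner stays at 3 mM.

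Now normalize each Ct to your reference gene and subtract the resting gland from the stimulated one. That is ΔΔCt, which you compare between genotypes. Fold change is 2^(−ΔΔCt).

Before spending precious knockouts, pilot control females with vehicle and look for about one cycle. With that pilot's standard deviation, s, you need roughly 16s²/d² mice per group for 80% power to detect d cycles. If induction is missing, check sex and diet before pushing the stimulus.

Our knowledge of males is thin, and you can try stronger or longer stimulation with females alongside. Finally, don't carry this rule over to people, because adenoma tissue from men can respond.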